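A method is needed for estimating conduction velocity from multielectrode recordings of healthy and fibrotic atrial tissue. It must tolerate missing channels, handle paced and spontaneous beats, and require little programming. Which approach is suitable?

Local polynomial surface fitting of activation times, often called the Bayly method, is the most suitable. It tolerates missing channels and assumes no propagation direction, so it handles both paced and spontaneous beats.

Mark activation at the steepest negative slope of each unipolar electrogram, blanking the stimulus artefact and dropping bad channels without interpolating them. Around each electrode, fit a plane to a 3 by 3 neighbourhood with at least six valid points, or a quadratic to 5 by 5 on dense arrays. Speed is the reciprocal of the gradient's magnitude. Exclude poor fits and sites next to the stimulus, collisions or breakthroughs.

In fibrotic tissue, inspect fractionated signals and avoid fitting across lines of block. Report median speed, its spread and the fraction of sites rejected, since exclusions can hide the most diseased regions. Compare groups at the same pacing site and cycle length, and analyse spontaneous beats separately. Wavefront structure finer than the grid can inflate speed despite good fits, possibly more in fibrotic tissue, so report apparent velocity at your spacing. If finer maps are available, downsample them in steps and check that the group difference holds.

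Check your acquisition software first, as many mapping packages provide local velocity vectors. Otherwise, OpenEP offers conduction velocity analysis for clinical mapping data with a little MATLAB. Triangulation is the better alternative when electrodes are sparse, although it is more sensitive to timing errors.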